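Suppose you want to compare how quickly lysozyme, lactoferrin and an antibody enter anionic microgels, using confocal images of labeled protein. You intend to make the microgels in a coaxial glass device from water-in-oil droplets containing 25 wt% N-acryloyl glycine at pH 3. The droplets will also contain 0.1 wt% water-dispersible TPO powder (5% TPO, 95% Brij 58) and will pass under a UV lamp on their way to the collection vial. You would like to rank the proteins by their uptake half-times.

Question 1. Why should the 0.1 wt% powder catch your eye?

That loading works well in films, but in these droplets it gives a size coefficient of variation (CV, the standard deviation of diameter divided by the mean) above 50%. Diffusion time scales roughly with radius squared, so a particle twice as wide takes about four times as long to fill. Differences between the particles you happen to image could then pass for differences between proteins. The leading explanation for the spread is that Brij 58 weakens the interfacial tension and encourages jetting. Effects of the nanoparticles and premature curing by stray light have not been excluded.

Question 2. How would you make microgels fit for this comparison?

Above all, use a hundred times less powder, 0.001 wt%. For 5 g of aqueous phase at pH 3, take 1.25 g of monomer and 50 mg of a 0.1 wt% powder dispersion, with water making up the rest. Pump it at 60 µL/h into oil flowing at 2400–3600 µL/h, and provide about 20 minutes of in-line UV. Expect conversion above 90% and a CV near 5%. Flow still counts, since oil at 4800 µL/h roughly triples that CV.

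Question 3. What should you check before adding protein, and what if the cure looks poor?

Examine the microgels themselves for debris, shape and diameter, because a film's gel time cannot tell you whether droplets have cured. Debris calls for more time under the lamp before any extra initiator. Avoid diluting the monomer to loosen the network. At 10 wt%, a 15–20 minute exposure leaves a cloudy suspension with debris, and slowing the oil to reach 30 minutes reduces the debris but partly fuses the particles. Whether extra tubing would do better remains open. Stay with 25 wt% monomer and 0.001 wt% powder, and rank the proteins on a single washed batch whose narrow size range you have confirmed.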